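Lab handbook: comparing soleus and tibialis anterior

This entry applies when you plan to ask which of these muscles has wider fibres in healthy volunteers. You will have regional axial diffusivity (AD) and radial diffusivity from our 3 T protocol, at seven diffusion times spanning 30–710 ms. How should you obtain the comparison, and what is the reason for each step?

1. Fit the random permeable barrier model to each radial curve with free diffusivity D0, time scale τ and density ζ all adjustable. Simply setting D0 to AD risks bias, because τ and ζ compensate for any error. This mechanism is well understood: excess D0 lowers diameter, 2√(D0·τ)/ζ, and raises permeability, while a shortfall does the reverse.

2. Calculate the cohort ratio of D0 to AD averaged above 50 ms. Expect roughly 0.9, but check, as that rests on one scanner. Why it falls below one is unsettled. AD may run high, or the fitted D0 may run low.

3. Refit at AD, at your ratio and below it. Muscles differ in AD and may carry different errors. Believable sizes are no safeguard, since random plausible parameters also produce them.

4. Draw no physiological conclusion from permeability. It is poorly recovered even with D0 correct, and mainly reflects D0 when τ is restricted.

5. Name the muscle with wider fibres only if free and fixed fits all agree, and give the gap under each. Otherwise record the comparison as unresolved.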